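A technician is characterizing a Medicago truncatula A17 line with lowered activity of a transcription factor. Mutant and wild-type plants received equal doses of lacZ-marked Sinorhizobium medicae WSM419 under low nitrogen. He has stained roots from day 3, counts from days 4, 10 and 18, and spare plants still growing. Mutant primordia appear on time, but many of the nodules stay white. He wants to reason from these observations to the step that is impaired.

A time course can place a weak allele's defect too early when the bacterium suits the host poorly, as S. meliloti 1021 does A17. That situation calls for comparison with a better partner. These plants already have WSM419, which is highly compatible, so the usual comparison with wild type is appropriate.

The analysis follows from how nodules arise. Root hairs curl and admit bacteria through infection threads while cells beneath divide into primordia. These grow into white nodules, which turn pink as leghemoglobin accumulates. A fault at one transition reduces what comes after it, so the task is to find the first departure from wild type.

1. Score curling and infection threads in the day 3 roots. Timely primordia do not guarantee normal threads, and faulty infection can leave nodules white.

2. Compare primordia, white nodules and pink nodules separately at each date, using independently grown plants as replicates.

3. For each nodulated plant, calculate the pink fraction as pink nodules divided by the sum of pink and white nodules. This separates poor maturation from simply having fewer nodules.

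4. At about three weeks, measure acetylene reduction. Divide nanomoles of ethylene by milligrams of nodule and by hours of incubation. Read this beside the pink fraction, since a few nodules may fix almost normally while the rest do little.

5. At about four weeks, section pink nodules. Look for too few uninfected cells, disorganized symbiosomes and excess starch, which color alone cannot reveal.

6. At about eight weeks, dry and weigh the shoots to measure the overall benefit to the plant.

If infection and primordia match wild type while the pink fraction is lower, he should report impaired maturation with WSM419 under these conditions. If the threads are abnormal, he should name infection as the earliest visible defect.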